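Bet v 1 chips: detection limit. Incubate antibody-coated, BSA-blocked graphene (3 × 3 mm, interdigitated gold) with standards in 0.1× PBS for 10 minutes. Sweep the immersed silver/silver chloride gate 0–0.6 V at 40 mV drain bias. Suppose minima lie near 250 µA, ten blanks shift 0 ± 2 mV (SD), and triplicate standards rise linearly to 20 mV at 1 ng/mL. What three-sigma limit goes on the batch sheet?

The gate charges the electrical double layer at the graphene, and bound allergen shifts the voltage at which the drain current reaches its minimum. Gate leakage could distort that minimum if it were an appreciable fraction of the channel current. In dilute PBS over 0–0.6 V, it should be roughly a microamp or less, against 250 µA, and blanks and standards share it, so it will not affect the limit.

Three blank standard deviations equal 6 mV, and the calibration slope is 20 mV per ng/mL, giving 6/20 = 0.3 ng/mL. Record the detection limit as 0.3 ng/mL Bet v 1 in 0.1× PBS with a 10-minute incubation.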